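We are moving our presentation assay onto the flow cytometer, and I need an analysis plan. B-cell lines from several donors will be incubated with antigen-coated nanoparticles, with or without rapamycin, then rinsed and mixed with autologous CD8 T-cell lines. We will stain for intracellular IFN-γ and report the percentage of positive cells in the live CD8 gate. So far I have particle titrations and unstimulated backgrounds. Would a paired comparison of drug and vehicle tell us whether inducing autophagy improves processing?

That comparison would measure the drug's total effect on the coculture. B-cell lines exposed to rapamycin can elicit less IFN-γ after rinsing, even when given ready-made peptide and when their viability, uptake and MHC-I appear intact. Gating on live T cells cannot remove that effect. Design around a loss of signal, and pilot it on your cytometer, because the supporting evidence covers few lines and a single epitope.

**Build in the comparison that matters most.** Each donor needs both nanoparticle and minimal-peptide tubes for vehicle and all drug concentrations. Choose antigen amounts that activate similar fractions of cells, well short of the maximum. If peptide activates every responsive cell with room to spare, suppression may be invisible.

**Analyse the contrast.** Subtract background, keeping responses comfortably above it. For each antigen in each experiment, let R be the positive percentage with drug divided by that with vehicle. Test whether D = ln(R for nanoparticles) − ln(R for peptide) departs from zero. Equal proportional losses suggest broad suppression. The subtraction assumes that such suppression scales both responses alike.

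**Set the replication.** For 80% power at two-sided α = 0.05, you need roughly 8(s/d)² + 2 independent experiments, with d the target log effect and s its standard deviation across pilot experiments. Calculate this on ln(R) for the net loss and on D for processing. Duplicate tubes do not count separately.

**Look for transferred drug.** Stimulate T cells with untreated, peptide-loaded B cells, adding supernatant from rinsed, treated cells. Less staining than with vehicle-cell supernatant would support carryover.

**Corroborate the result.** Alter autophagy another way, always measuring fluorescent-particle uptake and surface MHC-I. Keep the peptide tubes, since 3-methyladenine, for example, can lower peptide responses, uptake or MHC-I. Reserve the word "processing" for particle-specific changes that remain unexplained by uptake.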